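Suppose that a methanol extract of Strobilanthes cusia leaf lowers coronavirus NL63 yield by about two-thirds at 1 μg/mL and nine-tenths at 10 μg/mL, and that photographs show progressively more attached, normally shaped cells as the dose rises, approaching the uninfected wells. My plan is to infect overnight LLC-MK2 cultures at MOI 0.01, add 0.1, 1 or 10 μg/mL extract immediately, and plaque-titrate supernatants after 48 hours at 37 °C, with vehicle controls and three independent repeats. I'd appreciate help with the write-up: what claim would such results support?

A lower virus yield can mean either that the virus was inhibited or that fewer healthy cells remained to produce it. Treated wells contain a crude mixture that vehicle wells lack, so toxicity would not cancel in the comparison. To explain a 90% fall through cell loss, however, the extract would have to destroy or disable most of the monolayer, and the cultures should look worse as the dose rises. The photographs show the opposite: the wells with the least virus look most like uninfected cells. Subtler effects on host metabolism remain possible and could be part of the mechanism, but cell killing is not a credible explanation.

Treated supernatants also carry extract into the plaque assay, where it could suppress plaque formation. A hundredfold dilution would take even the top dose to 0.1 μg/mL, with further dilution or removal at the overlay step. Carryover should therefore be minor unless plaques are counted from nearly undiluted samples, and it could not explain the protection already visible in the original wells.

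The remaining limit concerns what the endpoint measures. At MOI 0.01, with extract present throughout, the 48-hour titre combines effects on free virions, entry, replication, release and spread. Modest inhibition can compound over successive rounds, so the result identifies neither the affected step nor the inhibition per cycle.

The results would support this claim: "A methanol extract of S. cusia leaf reduced infectious HCoV-NL63 yield in LLC-MK2 cells in a concentration-dependent manner, by about 67% at 1 μg/mL and 90% (one log) at 10 μg/mL after 48 hours at 37 °C, and reduced virus-induced cytopathic effect." Half-maximal inhibition appears to lie below 1 μg/mL, although three doses locate it only roughly. A numerical selectivity index would require a viability curve in uninfected cells, and claims about active compounds or therapeutic benefit would need separate work.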